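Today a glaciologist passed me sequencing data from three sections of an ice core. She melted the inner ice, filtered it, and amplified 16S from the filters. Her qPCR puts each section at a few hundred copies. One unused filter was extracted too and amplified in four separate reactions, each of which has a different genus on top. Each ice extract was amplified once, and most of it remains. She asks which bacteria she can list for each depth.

Four reactions from one blank have four different winners. That looks like reagent molecules arriving singly and at random, around one copy per PCR or fewer. The ice reactions drew from the same lottery, so a genus can be unique to one depth and still come from the kit.

Had the blanks shared a dominant contaminant, I could have used its abundance within each section as a benchmark, accepting taxa above it, rejecting those under 20% of it, and calling the rest likely if absent from blanks. I have no such benchmark, and a few hundred copies is too little to trust unaided.

So I'll request several fresh PCRs from each ice extract, with blank replicates alongside. The aliquots must be separated before amplification, because resequencing one product just repeats the original draw. I'll list only taxa that reproduce across a section's reactions and that the controls don't explain.

I should warn her that genuine rare organisms may drop out, and that bacteria introduced during drilling could reproduce perfectly well.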